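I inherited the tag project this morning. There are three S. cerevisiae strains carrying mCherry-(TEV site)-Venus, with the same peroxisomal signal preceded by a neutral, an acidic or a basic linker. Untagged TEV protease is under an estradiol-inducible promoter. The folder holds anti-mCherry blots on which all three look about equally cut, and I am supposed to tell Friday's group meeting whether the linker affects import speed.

What would equal bands need in order to mean equal speed? Cutting would have to stop at the membrane, and I can't assume that. Peroxisomes take in folded complexes, so TEV could well travel on the reporter and finish its job inside. That route is unproven, but it could mask a gap of around tenfold in import before cleavage. A pex5Δ control or a lysis control wouldn't exclude it.

I need the order of events, and mCherry's position records that. If it loses its tag first, it stays cytosolic. If it enters first, it stays punctate even after cutting.

So I'll book the confocal and vary protease about a hundredfold, with protease-free controls and constant reporter expression. Venus should always be punctate, which gives me my mask. At one shared dose with measurable red in both compartments, I'll subtract background and calculate B, mean peroxisomal mCherry over mean cytosolic mCherry. The fraction imported first is roughly Bv/(Bv + 1 − v), taking peroxisomes as v = 0.0085 of cell volume. I'll rank the linkers by that on Friday.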